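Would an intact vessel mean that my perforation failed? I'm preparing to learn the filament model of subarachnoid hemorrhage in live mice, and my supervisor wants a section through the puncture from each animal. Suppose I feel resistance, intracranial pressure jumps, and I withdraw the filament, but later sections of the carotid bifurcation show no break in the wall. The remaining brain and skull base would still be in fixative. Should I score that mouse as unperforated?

Most people would first cut more levels through the bifurcation, then call the surgery a failure. Neither helps if the hole is in another piece of artery. The filament can puncture the intracranial internal carotid proximal to the bifurcation, and can also exit through the proximal anterior cerebral artery. Resistance doesn't distinguish these sites. Proximal punctures can account for half or more in freshly euthanized mice. They also occur in live ones, at a frequency that isn't established.

Go back to the fixed tissue. Recover the remaining carotid from the carotid canal onward, along with the first parts of the middle and anterior cerebral arteries, and section from the proximal end. If no complete breach appears, examine the stump in the skull base, or try decalcifying bone and artery together. This is a sensible first attempt, though it may not yield an intact tear. In future mice, collect that entire length from the outset.

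Confirming hemorrhage doesn't require finding the hole. Judge it from the pressure trace and basal clot, and record the puncture as not yet located.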